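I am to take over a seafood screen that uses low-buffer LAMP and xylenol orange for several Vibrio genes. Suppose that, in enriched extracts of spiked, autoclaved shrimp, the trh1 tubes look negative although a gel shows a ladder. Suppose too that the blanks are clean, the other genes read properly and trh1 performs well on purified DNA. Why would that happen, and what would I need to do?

My first instinct would be to adjust the dye using strong positives, but the failure can survive that. This primer set can amplify from shrimp extract without clear colour. Too little acid from weak amplification is the likely reason, though I can't exclude buffering by the extract.

Either way, I need each gene's detection limit in food. I'll spike shrimp in replicate tenfold steps, process it routinely and compare colour with qPCR on the same extracts. I'll confirm negatives by qPCR wherever colour falls short, and confirm any consequential negative for genes still unvalidated.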